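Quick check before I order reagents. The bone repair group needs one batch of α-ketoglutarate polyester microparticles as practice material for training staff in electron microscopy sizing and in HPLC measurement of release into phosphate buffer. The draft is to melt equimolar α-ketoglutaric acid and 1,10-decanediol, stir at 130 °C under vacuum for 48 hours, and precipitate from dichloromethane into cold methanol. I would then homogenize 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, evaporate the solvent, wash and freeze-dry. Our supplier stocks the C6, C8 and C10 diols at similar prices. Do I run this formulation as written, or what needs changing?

Start with what the batch has to do. It must give solid particles that staff can size, and release something they can measure. It does not need a particular molecular weight or a release rate suited to healing bone.

The chemistry fits that purpose. Equal amounts of diacid and diol form a polyester as vacuum removes water, and α-ketoglutaric acid is acidic enough to promote its own esterification. Losing a little diol would shorten the chains, but decanediol is the least volatile of your three options, and modest chains will do. Cold methanol removes much of the leftover monomer. Your emulsion, with 5% polymer and a tenfold volume of stabilizer solution, is an ordinary way to make microparticles.

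The easiest thing to take for granted is that the most water-repellent diol will allow enough release. Ten-carbon segments can pack together and slow hydrolysis, so you could imagine good particles giving empty chromatograms. However, nearly half the polymer's mass is recoverable as α-ketoglutaric acid. At a few milligrams of particles per milliliter, releasing just 1% gives roughly 10 to 20 µg/mL, within reach of ordinary HPLC with UV detection. The neighboring ketone also makes one of the ester linkages easier to hydrolyze. Slow release would therefore still give trainees a peak.

A shorter diol might speed things up, but it could also give a softer polymer that fuses during drying or deforms under the microscope. The packing of the longer chains works in your favor here, and faster release would add little to the exercise.

Order 1,10-decanediol and run the formulation as written. I am reasonably confident it will give you suitable practice material for both sizing and release measurements.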